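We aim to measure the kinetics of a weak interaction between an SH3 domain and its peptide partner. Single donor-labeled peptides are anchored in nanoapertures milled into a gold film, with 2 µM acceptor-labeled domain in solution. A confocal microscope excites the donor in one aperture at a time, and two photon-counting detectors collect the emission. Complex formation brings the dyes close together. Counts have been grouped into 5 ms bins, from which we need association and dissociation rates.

Score every bin as **M = A × (D − D0)²**, where A is acceptor intensity, D is donor intensity and D0 is that peptide's unbound donor intensity. The score becomes large when acceptor emission coincides with a donor drop.

This matters because labeled protein can adsorb to a gold aperture, just as it does to an aluminum waveguide, and contribute drifting acceptor light even under donor excitation. With stray signal S, a free peptide shows an apparent efficiency of S/(S + D0). An efficiency cutoff would therefore report false arrivals and bridge the gaps between real ones. Adding hysteresis would not cure this. Adsorption leaves the donor at D0, however, so M stays near zero.

Process each aperture in this order:

1. Subtract background and donor leakage, and flag records where only the acceptor drifts.
2. Mask periods when donor counts sink below the bound level to background. These blinks and bleaches would otherwise score as binding, and total counts are an unreliable guide because adsorbed protein inflates them.
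3. Obtain D0 from the median of the high donor plateau, then compute M.
4. Place a single threshold for that record above the baseline noise, starting at one eighth to one quarter of the score of clear events. Do not share thresholds between apertures, because doubling brightness multiplies M by eight.
5. Mark bins above threshold as bound, and verify that the channels step in opposite directions at each boundary.
6. Fit bound dwells for the dissociation rate and unbound dwells for the association rate.

Support for this score is limited to example protein–RNA traces. Validate it here using a nonbinding peptide with 2 µM labeled domain, and by checking that a titration changes only the association rate. Use it solely for classification, in records with a steady D0 and distinct donor drops.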